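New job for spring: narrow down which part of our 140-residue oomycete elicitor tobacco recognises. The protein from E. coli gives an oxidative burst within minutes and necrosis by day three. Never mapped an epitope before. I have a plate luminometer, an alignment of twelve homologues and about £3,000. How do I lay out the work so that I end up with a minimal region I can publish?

I'd map coarsely with recombinant fragments, then finish with synthetic peptides. Use ROS to guide the search and score necrosis separately, because the two can need different regions.

Spend the first week titrating the protein from about 0.1 nM to 1 µM, comparing untreated, boiled, and reduced and alkylated samples. If activity survives, a linear epitope is likely. If it drops, especially with conserved cysteines in your alignment, you probably need the fold, so use surface substitutions or swaps with an inactive homologue instead of peptides.

Next, make about six overlapping fragments as His-MBP fusions, cutting between conserved blocks with an AlphaFold model as a guide. Purify His-MBP from the empty vector alongside, since bacterial contaminants can trigger ROS. Cover the smallest active fragment with 20 to 25-mers offset by five residues, screen at 1 and 10 µM, then trim the best from each end. If cloning is slow or one conserved block stands out, go straight to peptides. Twelve 30-mers offset by ten cover everything.

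For ROS, float 4 mm leaf discs on water overnight in white plates, then replace it with elicitor in 100 µM luminol and 20 µg/ml peroxidase. Read immediately for 45 minutes, using eight discs per treatment and full-length protein and buffer on every plate. Infiltrate leaves in parallel and score to day five. If peptides give ROS without necrosis even at 25 to 50 µM, don't assume necrosis needs more sequence, because some short segments kill on a carrier but fail as free peptides. Check yours as an uncleaved fusion, at a molarity where the full-length protein kills reliably. If it kills, trim it in that form. Otherwise, map necrosis with the longer fragments.

Allow roughly £600 for cloning and reagents, £1,400 for screening peptides and £1,000 for final ones at 95% purity, but get quotes first. Freeze them in single-use aliquots, and sow tobacco fortnightly so that you always have plants of the same age.

For publication, aim for an EC50 close to the protein's, loss of activity on further trimming, and an inactive scrambled control, across three independent experiments. Report each minimum with its readout, dose and format (peptide or fusion). Finally, find an alanine substitution that inactivates the peptide and put it into the whole protein to show that the site is necessary.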